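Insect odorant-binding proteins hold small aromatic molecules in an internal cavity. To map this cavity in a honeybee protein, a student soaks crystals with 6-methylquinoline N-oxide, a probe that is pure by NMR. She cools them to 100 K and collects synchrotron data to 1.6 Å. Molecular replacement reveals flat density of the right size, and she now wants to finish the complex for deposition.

Most people would fit the supplied probe, perhaps checking for oxygen loss. However, a quinoline N-oxide's oxygen can move from nitrogen to a ring carbon, apparently during irradiation, however pure the stock. How often this happens is unknown. Calculate a difference map with no ligand or waters in the cavity, orient the ring by its shape and methyl group, and see which atom carries the oxygen. Deposit the 2-quinolone if it is C2, or the N-oxide if it is nitrogen. If the map cannot decide, keep the supplied probe and state the uncertainty.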